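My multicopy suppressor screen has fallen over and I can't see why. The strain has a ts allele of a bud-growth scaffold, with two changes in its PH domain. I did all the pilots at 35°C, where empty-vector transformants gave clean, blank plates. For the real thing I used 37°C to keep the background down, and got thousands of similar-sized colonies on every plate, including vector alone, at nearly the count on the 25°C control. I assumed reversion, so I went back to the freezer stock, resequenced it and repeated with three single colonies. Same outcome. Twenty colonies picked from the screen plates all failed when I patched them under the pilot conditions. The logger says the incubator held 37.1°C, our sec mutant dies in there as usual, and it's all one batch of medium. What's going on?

My best bet is that your mutant really does grow at 37°C while failing at 35°C. Near-complete plating, uniform colonies and failure on retesting argue for physiological rescue and against reversion. The stronger heat-stress response at 37°C could do it: heat raises plasma membrane PI(4,5)P2, which might restore binding by a weakened PH domain, and also induces chaperones and cell integrity signalling. That mechanism is a guess.

The other candidate is the pilot incubator. If you haven't logged it, it may run well above its setting, making your "35°C" the hotter condition. Less likely, something in the scale-up, such as sorbitol carryover or heavier plating, is protecting the cells.

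Split one empty-vector transformation across 25, 33, 35, 37 and 38°C, with identical plating, a wild-type plasmid control and the same logger checking each incubator. Spot dilutions of established transformants alongside. Death at a true 35°C with growth at 37°C confirms the reversal. If only freshly plated transformation mixes grow at 37°C, wash them in water and plate more thinly.

Then rerun the screen under the exact pilot conditions, on the same shelf, with prewarmed plates in short stacks. Try one vector-only plate at full screening density before committing more library. If the reversal holds, test multicopy MSS4 directly, since rescue would support the lipid explanation and give you a positive control.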